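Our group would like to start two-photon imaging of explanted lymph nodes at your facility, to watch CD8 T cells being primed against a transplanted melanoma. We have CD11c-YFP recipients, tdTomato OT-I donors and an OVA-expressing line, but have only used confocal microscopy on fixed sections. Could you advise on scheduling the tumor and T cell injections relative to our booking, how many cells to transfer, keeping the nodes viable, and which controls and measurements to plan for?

I'd start with a pilot, counting backward from your booking. Inject 200,000 to 500,000 tumor cells intradermally in the flank 7 to 10 days beforehand, then give 2 to 5 million purified naive OT-I cells intravenously 18 to 24 hours before imaging. That should catch stable dendritic cell contacts. Later, add 2 to 8 hours for early encounters and 48 hours for division, staggering mice accordingly. Avoid injecting tumor and T cells close together, because injection debris itself can drive priming.

Harvest the draining inguinal node just before imaging, trimming fat without squeezing it or nicking the capsule. Fix it to a plastic coverslip with a trace of tissue adhesive, hilum down, and superfuse with phenol red-free RPMI bubbled with 95% oxygen and 5% carbon dioxide at about 2 mL per minute. Hold 36 to 37°C, measured beside the node, allow 20 minutes to equilibrate, and finish within three to four hours.

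Try 940 to 960 nm for YFP and tdTomato with a 20x or 25x water-dipping objective. At 100 to 200 µm deep, collect 60 µm stacks in 3 µm steps every 30 seconds for 30 to 60 minutes, using minimal power. Pigmented cells can burn, so avoid them.

Your best control is an equal number of cotransferred polyclonal CD8 cells, labeled with a dye such as CMAC, which needs excitation near 800 nm. They should move at roughly 10 µm per minute. If they slow too, check temperature, oxygen and laser power before believing any OT-I arrest. Include a nondraining node, an OVA-negative tumor and a peptide plus adjuvant positive control.

Measure speed, arrest coefficient (time below 2 µm per minute), confinement and contact duration, treating mice as replicates, with three to five per group. Before booking, confirm OT-I CD69 upregulation by flow at your chosen time. If it's weak, let the tumors grow a few days longer.

Arrest and CD69 show only recognition, and established melanoma can activate OT-I cells yet yield few effectors, even in tumor-free nodes. This varies by model and may not hold in the flank, so check IFNγ after peptide restimulation in parallel mice five days after transfer before calling the contacts productive.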